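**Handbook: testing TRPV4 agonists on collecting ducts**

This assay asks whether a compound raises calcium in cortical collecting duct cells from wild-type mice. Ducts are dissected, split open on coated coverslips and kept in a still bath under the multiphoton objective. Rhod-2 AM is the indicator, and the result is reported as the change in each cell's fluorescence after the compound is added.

1. Load from the bath as usual. Micropuncture is needed in intact kidneys, where subcapsular dye scarcely labels collecting ducts, but these opened ducts are directly exposed to the solution.
2. Wash, wait about 30 minutes and check for diffuse cytoplasmic fluorescence, because the ester must be cleaved before it reports calcium.
3. Record a baseline, then add compound or vehicle gently. Flow probably drives the large spontaneous peaks seen in vivo, so avoid stirring the still bath.
4. Compare background-subtracted F/F₀ between treatments, and close with ATP to confirm that the cells can respond.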